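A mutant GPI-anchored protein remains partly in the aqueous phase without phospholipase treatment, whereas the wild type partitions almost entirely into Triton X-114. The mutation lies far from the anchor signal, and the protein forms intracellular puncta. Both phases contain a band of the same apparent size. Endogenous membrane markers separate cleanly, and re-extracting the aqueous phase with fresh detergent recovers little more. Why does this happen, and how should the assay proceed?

The mutant probably misfolds into small aggregates that bury the anchor and keep it out of the detergent. That fits the puncta and the failed re-extraction, while the clean markers show that the separation works. The main alternative is a pool that never received an anchor or has lost its lipid. Equal band sizes cannot exclude this, because the mobility differences are small.

Denature the lysate before the first separation, keeping some native for comparison. As a starting point, mix with an equal volume of 6 M guanidine for 45 minutes at room temperature, dilute sixfold with cold buffer to about 0.6% Triton X-114, and separate warm. The remaining 0.5 M guanidine can block PI-PLC, so remove the aqueous phase thoroughly and dilute the detergent phase twelvefold in cold 0.1% X-114. Halve it, incubate with or without PI-PLC (about 1 U/ml, 1 hour, 37°C), and separate again. Process wild type identically, and if it fails to shift, wash again and check the enzyme.

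Alternatively, heat in 1% SDS with 10 mM DTT for 5 minutes at 95°C, then dilute at least twentyfold into cold 2% X-114, though residual SDS can disturb both separation and digestion.

If the mutant now enters the detergent and PI-PLC removes it from that phase, it was anchored but masked. Entry without release suggests an acylated inositol or an uncleaved anchor signal. If it stays aqueous, use ethanolamine labelling to distinguish failed anchor addition from later lipid loss.

Treat the proportions as approximate. To compare them, denature whole cells from the outset, because the usual clearing spin discards larger aggregates and can make you underestimate the affected pool.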